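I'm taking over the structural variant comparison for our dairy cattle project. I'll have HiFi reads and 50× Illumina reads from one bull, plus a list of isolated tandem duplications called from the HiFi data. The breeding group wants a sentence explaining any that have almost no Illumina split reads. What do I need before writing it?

I could blame identical repeat copies, but missing split reads can't establish that. In human Illumina data, most unsupported duplications have distinguishable junctions, usually with very few correct reads across them. That is reason to check in cattle.

I'll assemble and verify each duplicated allele from HiFi reads. Then I need two numbers: the fraction of read-length junction windows that align better to the reference once the duplication is added, and the count of real Illumina reads crossing that junction flawlessly. I'll compare both against the bull's supported duplications and report whichever falls short.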